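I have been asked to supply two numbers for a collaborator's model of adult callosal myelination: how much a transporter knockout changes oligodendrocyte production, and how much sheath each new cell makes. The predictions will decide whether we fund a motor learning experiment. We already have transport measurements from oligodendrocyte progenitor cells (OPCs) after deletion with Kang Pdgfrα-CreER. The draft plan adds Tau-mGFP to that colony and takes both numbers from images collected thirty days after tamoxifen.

Both inputs depend on recognizing individual new oligodendrocytes, and the proposed cross may make that impossible. Although Kang behaves specifically with Rosa26-YFP, it can give CNS-wide fluorescence with Tau-mGFP. Harvesting at a week or injecting only once is unlikely to rescue it. The model would then rest on signal from unidentified cells. I need two sets of mice.

For sheath measurements, I will pair Tau-mGFP with the less efficient Rivers Pdgfrα-CreERT2 driver, confirming from the supplier's records which line we are getting. Support for the Kang warning is narrow and the mechanism is unsettled, so my own slides must decide whether a cross is usable. I will stain a pilot for GFP and PDGFRα at 7 and 30 days, include vehicle and Cre-negative animals, and hold off on cohorts until I can resolve single lineage cells.

Next I will sort green cells into PDGFRα-positive OPCs, PDGFRα-negative premyelinating cells lacking internodes, and myelinating cells bearing them. Treating them all as oligodendrocytes would inflate production. Provided both genotypes have the same share of OPCs labeled, I can compare fates and internodes.

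My collaborator also needs to know how incomplete the deletion is, since Rivers reaches only around half of OPCs. Our transport assay gives an estimate that does not rely on GFP:

Rivers deleted fraction ≈ (mean reduction with Rivers ÷ mean reduction with Kang) × Kang deleted fraction.

For production, I will use Kang animals carrying no Tau-mGFP. Their water will contain EdU at 0.2 mg/mL from day 7 until about day 31. If almost every OPC has incorporated it, the density of EdU and CC1 double-positive cells gives me the genotype comparison. OPC density and survival will come from this driver as well.

I will hold the funding recommendation until those counts are in, because a small effect with Rivers alone could simply reflect dilution.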